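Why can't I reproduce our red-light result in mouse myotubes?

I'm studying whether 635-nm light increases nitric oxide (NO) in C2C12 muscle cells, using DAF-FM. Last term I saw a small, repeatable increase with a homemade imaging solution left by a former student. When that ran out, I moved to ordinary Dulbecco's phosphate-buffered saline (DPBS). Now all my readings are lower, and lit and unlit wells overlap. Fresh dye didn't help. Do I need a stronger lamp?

Keep your lamp for now, and find out whether the old solution contained pyruvate. Ordinary DPBS gives cells nothing to burn, which can both dim the baseline and erase the light response.

Don't just add whichever fuel is on the shelf, either. You might get an increase of 15% or so with pyruvate, but a decrease of similar or slightly greater size with succinate. I wouldn't count on glucose or arginine without testing them. Here is what I would do.

1. Make DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate your standard, and keep the cells in it at 37°C throughout illumination.
2. Split one plate among that mix, unsupplemented DPBS with dye, and whatever fuel the old recipe used. Cover some wells of each with foil, since every buffer needs its own dark control.
3. Add wells with an NO scavenger, and illuminate some cell-free dye, to catch signal that isn't cellular NO.
4. Use last term's light settings. Read as soon as exposure ends and keep reading for a few hours, because the difference can fade and return. The fluorescent product builds up, so rates come from slopes.
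5. Work out 100 × (lit − dark)/dark for each buffer at each reading. Plot the raw counts as well, since a tiny denominator makes small differences look impressive.
6. Choose your working buffer, and use its results alone to predict direction and plan replicate numbers.
7. Only then try several doses, varying time at fixed irradiance. With pyruvate, a plateau somewhere near 3 J/cm² is a reasonable first guess.

If pyruvate restores both the brightness and the increase, missing fuel was the likely cause. The evidence is narrow, being limited to one retinal epithelial line with one wavelength and probe, so let your myotubes decide. Whatever you find in saline won't establish what happens in full medium or intact muscle.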